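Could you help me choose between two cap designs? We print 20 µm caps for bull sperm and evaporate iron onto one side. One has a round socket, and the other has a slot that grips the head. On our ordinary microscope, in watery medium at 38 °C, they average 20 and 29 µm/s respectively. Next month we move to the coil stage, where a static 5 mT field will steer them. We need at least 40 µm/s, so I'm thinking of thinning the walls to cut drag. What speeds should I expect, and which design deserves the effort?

Film both designs with the 5 mT field on before you redesign anything. Your numbers were taken without it, and a steering field can make capped sperm about 1.6 times faster. Provisionally, expect 32 µm/s from the socket and 46 µm/s from the slot, which may already meet your target.

Thinking only about drag treats the tail as a fixed motor, but its beat responds to how the head is held. Restraining yaw, the head's side-to-side rotation, probably alters the waveform. A simulation with a prescribed beat will miss most of the gain.

Here is the plan.

1. Record each design with and without the field, at about 500 frames per second for three seconds.
2. Smooth positions over about 0.1 seconds and calculate average path speed, v. Also measure progress along the steering direction, and use that for travel times, because guided paths can be helical.
3. Get beat frequency, f, from flagellar curvature. If the tail is hard to see, subtract a moving average from the cap's orientation angle and find the spectral peak. This also gives yaw amplitude.
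4. Compare f and distance per beat, v/f, separately. Expect the gripping slot mainly to raise f, and the field to raise v/f while leaving f about the same.
5. Follow one swimmer while switching the field on and off. Its speed should rise and fall reversibly. Check empty caps for drift as well, to exclude magnetic pulling.

Keep the slot if its guided speed meets your requirement. If it falls short, don't count on 10 mT, since doubling the field adds little.

The factor of 1.6 rests on thin evidence, and the waveform explanation is inferred, so let your own recordings decide. Remeasure if you change species, caps or field strength, or move to viscous fluid or narrow channels.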